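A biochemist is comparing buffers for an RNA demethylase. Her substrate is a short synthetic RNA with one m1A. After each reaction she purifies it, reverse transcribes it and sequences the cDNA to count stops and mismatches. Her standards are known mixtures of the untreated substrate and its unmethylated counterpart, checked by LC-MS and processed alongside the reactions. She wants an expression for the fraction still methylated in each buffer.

Begin with one methylated molecule. Reverse transcriptase can stop at the m1A, pass it with a wrong base, or pass it with the correct T. Only the first two outcomes reveal the mark.

1. Let a be the fraction of reads covering the 3′ neighbour that end there. The remaining fraction, 1 − a, continues through the site.

2. Let m be the mismatch fraction among reads covering the site. If stopped and extended cDNAs are recovered equally, the total visible fraction is s = a + (1 − a)m.

3. Let f be the methylated fraction, p the probability that a methylated molecule gives a signal, and b that probability for an unmethylated molecule. Adding both contributions gives s = fp + (1 − f)b, or s = b + (p − b)f.

4. Ask whether standards and samples share p. This can fail when two sites are compared, or when short oligonucleotides are used to calibrate a native RNA. Silent bypass can differ greatly despite similar flanking bases, so those cases need an independent occupancy measurement. Here, the standards are made from the substrate itself. The same site in the same purified molecule is copied under the same conditions, so p is shared and an ordinary standard curve is appropriate.

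5. Plot s against the known f of the mixtures, check that the response is approximately linear, and fit a line. Its intercept estimates b, and its slope estimates p − b.

6. For each reaction, calculate f = (s − intercept)/slope. Estimate uncertainty from the fit and from replicate reactions.

7. Calculate the fraction of marks removed as 1 − f/f₀, where f₀ comes from the corresponding no-enzyme control.

She can rank the buffers directly by these values, within their uncertainty, with no further calibration.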